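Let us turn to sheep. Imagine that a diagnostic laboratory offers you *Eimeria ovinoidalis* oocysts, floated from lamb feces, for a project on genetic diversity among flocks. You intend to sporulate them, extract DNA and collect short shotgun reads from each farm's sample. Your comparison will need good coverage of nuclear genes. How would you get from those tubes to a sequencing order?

Measure how much of the DNA is parasite before you order, and leave five spare weeks in your calendar. Here is why. In the Guelph strain of *E. tenella*, fresh oocysts from chicken ceca can yield lots of DNA but hardly any parasite reads. Extraction at the end of sporulation can give just a tenth of the nuclear depth reached by week five. Foreign DNA may decay meanwhile, or the oocysts may grow more fragile. For another species, taken from feces, this is a risk to check for.

So split off two equal sporulated portions and bleach one. Wash, bead-beat and extract both, then count genomes by single-copy nuclear qPCR. Multiply by the mass of one genome, which is 0.06 pg for *E. tenella* and needs adjusting for your species, and compare with total DNA.

If parasite DNA dominates either extract, use that preparation now. If neither passes and many oocysts or sporocysts look unbroken, improve lysis and repeat, though that is no guaranteed cure. Otherwise, try about five weeks in 2% w/v potassium dichromate, agitated at 21 °C, and retest before ordering.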